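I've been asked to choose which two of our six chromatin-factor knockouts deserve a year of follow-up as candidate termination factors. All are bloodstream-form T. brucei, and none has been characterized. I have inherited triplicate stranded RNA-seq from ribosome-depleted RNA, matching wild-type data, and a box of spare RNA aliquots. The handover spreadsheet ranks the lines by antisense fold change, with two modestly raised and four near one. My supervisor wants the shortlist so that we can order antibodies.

My shortlist can only include defects that these libraries can see. They should show a broad increase like that from losing H4v. However, a line behaving like a J-null could be sitting among the bottom four, because its local peaks would emerge only after poly(A) selection. Depletion keeps one to two orders of magnitude more baseline antisense, which probably dilutes such peaks. Using 1 + f(k − 1), with a responding fraction f of 0.01 and a fold rise k of 8, I would see only 1.07.

The antibodies must wait while I make stranded oligo(dT) libraries from all the spare aliquots, including wild type. I'll count strands separately in sliding 5 kb windows, express counts per million mapped reads, and take mutant-to-wild-type ratios within each preparation. Every line gets a termination-site score and a whole-unit score in both, and a reproducible rise in any keeps it eligible.

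The background estimate is thinly supported, so I'll check it in our wild type. The finalists will need nascent RNA measurements before I call them termination factors.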